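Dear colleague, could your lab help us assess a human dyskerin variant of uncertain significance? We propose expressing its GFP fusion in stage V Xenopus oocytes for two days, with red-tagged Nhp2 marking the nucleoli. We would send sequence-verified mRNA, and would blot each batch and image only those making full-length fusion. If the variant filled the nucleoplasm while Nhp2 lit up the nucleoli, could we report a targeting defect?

Degradation is the first objection most referees would make, and your blots take care of it.

My difficulty is that you would be blaming a protein for failing to enter something already assembled. That inference needs the normal protein to be able to enter. Where established copies keep their places for a long time, healthy and defective newcomers can be left outside alike.

In your design, the variant must find room in nucleoli that the oocyte made earlier. Even normal tagged dyskerin shows no detectable accumulation there, probably because the cores of the resident complexes seldom exchange. I would expect the same of the human protein, so a harmless variant could give exactly the picture you describe and be reported as damaging. Nhp2 offers no reassurance, because it and Gar1 join oocyte nucleoli when dyskerin and Nop10 do not.

Please send a matching wild-type construct, and let us use embryos, where dyskerin does reach nucleoli. We would inject 100–500 pg at the one- or two-cell stage, find the lowest clearly visible dose, and image roughly a day later, after gastrulation. First we would confirm that your human wild-type fusion is enriched, using background-subtracted nucleolar over nucleoplasmic intensity in unwashed nuclei. Only then would we compare the variant at matched expression. A reproducibly lower ratio in that comparison would support a targeting defect.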